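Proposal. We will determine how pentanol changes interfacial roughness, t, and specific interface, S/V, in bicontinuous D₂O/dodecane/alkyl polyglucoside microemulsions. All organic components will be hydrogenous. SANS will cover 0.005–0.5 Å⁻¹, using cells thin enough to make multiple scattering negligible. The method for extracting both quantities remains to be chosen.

Review. Multiple scattering would be most referees' objection, and your thin cells answer it.

Mine is that extracting these quantities means presupposing a structure, whose faults then surface in the fitted values. Psychologists who preset how many spots attract remembered dot positions can end up misplacing those spots.

A diffuse-interface Porod fit presupposes just two scattering levels. Your hydrated glucoside heads probably supply a third, depressing t and raising S/V. As pentanol dilutes them in the film, a changing bias could pass for roughening.

Please fit the peak first for the period d. Constrain the background independently, fit the tail provisionally, and require a plateau in q⁴exp(q²t²)I. Check (d/2)(S/V)/[φ(1−φ)], for oil fraction φ, against the geometric 6–7, since an excess suggests inflated area. Withhold t and S/V wherever the plateau fails. Elsewhere, publish them as apparent, and do not read 1–2 Å as a sharp interface.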